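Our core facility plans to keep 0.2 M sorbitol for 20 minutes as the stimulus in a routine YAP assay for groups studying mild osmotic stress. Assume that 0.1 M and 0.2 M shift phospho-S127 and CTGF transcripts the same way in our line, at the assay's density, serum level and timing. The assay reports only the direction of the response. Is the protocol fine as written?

Yes, it is. Trouble comes when a strong dose stands in for a mild one untested. Sorbitol at 0.1 M, near the regenerating mouse colon's rise, cuts YAP phosphorylation through OXSR1 in HeLa cells within 20 minutes, while 0.4 M boosts it in HEK293T cells. With results varying from lab to lab, you would normally match the tissue and verify both phosphorylation and transcripts locally.

Your two doses already agree on both readouts under your assay's own conditions, which is the verification needed. Keep using 0.2 M.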